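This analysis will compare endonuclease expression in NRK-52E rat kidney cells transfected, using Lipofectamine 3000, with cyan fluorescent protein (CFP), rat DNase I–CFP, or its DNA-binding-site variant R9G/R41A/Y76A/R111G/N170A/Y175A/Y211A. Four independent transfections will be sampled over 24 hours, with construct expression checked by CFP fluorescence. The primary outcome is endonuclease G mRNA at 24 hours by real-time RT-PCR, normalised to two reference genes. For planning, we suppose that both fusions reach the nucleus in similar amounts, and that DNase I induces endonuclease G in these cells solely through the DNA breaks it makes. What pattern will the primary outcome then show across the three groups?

I start from the supposition that both fusions reach the nucleus equally and that only breaks induce endonuclease G, so the comparison depends on how much each protein cuts. The native fusion should nick chromatin, while CFP supplies the baseline for lipid, plasmid and foreign protein exposure.

My first question is whether the variant really loses activity. The DNA contacts of DNase I are best defined in the bovine and human enzymes, so the design relies on the rat protein using the same surface. That surface is well conserved, and these substitutions remove several arginine and tyrosine contacts that grip and position DNA. The catalytic histidines remain, and nuclear DNA is concentrated enough to compensate partly for weak binding. Still, the variant would have to retain a substantial share of native cutting to match its induction, which I find unlikely after seven changes that affect positioning as well as affinity.

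I also wonder about the normalisation, because relative RT-PCR assumes reasonably intact RNA and stable reference transcripts, and cells expressing a nuclease may be dying. DNase I doesn't itself digest RNA, though, and general RNA loss would largely affect target and references together. To erase the result, responding cells would have to disappear almost entirely before 24 hours, or both references would have to rise as much as the target. Expression begins asynchronously and builds over that first day, so I expect plenty of responding cells to remain. Some cell loss, along with untransfected neighbours, would mainly reduce the measured fold change.

I therefore expect endonuclease G mRNA at 24 hours to be highest with native DNase I–CFP, with the binding-site variant at or close to the CFP-only level.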